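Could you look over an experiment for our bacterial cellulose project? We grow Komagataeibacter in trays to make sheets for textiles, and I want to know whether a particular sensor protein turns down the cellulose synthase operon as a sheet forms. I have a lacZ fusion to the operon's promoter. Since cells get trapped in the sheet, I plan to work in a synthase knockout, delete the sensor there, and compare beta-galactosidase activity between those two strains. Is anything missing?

You are missing the pair that actually makes sheets. Add the fusion to wild type and to a sensor mutant with working synthase, and treat these as your main comparison. Losing a matrix enzyme can alter a regulator's effect on the corresponding promoter, so your knockouts might show repression that is nearly absent during production. This has little documentation, and your species may behave differently, which is why you should measure it.

1. Grow all four strains together in still trays.
2. Harvest sheet and liquid together, homogenize, and compare repeat samples.
3. Because fibers will probably spoil the turbidity readings, lyse thoroughly and use activity per milligram of lysate protein for every strain.
4. Give the sensor's effect as a ratio and a difference in each background. Test the sensor-by-synthase interaction in a two-way ANOVA of log activity.

Matching effects would let you use the convenient strains under these conditions. If only the synthase knockouts respond, remake them. If that repeats, describe the effect as specific to that background and make no claim that it controls sheet formation.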